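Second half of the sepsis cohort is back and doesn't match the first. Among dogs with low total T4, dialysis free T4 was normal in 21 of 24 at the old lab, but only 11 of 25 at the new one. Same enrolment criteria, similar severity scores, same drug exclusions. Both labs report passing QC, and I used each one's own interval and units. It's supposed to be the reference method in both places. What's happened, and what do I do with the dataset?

Most likely the labs' measurements disagree, as 88% versus 44% is unlikely to be chance. In sick dogs with low total T4, dialysis can read normal in under half to nearly all, for unsettled reasons. Buffer, dilution, temperature and the final assay aren't standardised, and routine QC can miss this. Not all labs diverge, so check yours.

Get both protocols and each lab's figures for such dogs, confirm the new lab really dialysed your samples, and compare shipping and storage, since warmth can raise free T4. Then send paired frozen aliquots from about twenty dogs, spanning both halves, plus a few healthy controls, to both labs. Disagreement in concentrations implicates the method, while matching concentrations with different classifications implicate the intervals or borderline values. If both agree, look at handling, sampling time and heparin exposure.

Keep everything, but don't pool the percentages. Ideally, rerun all samples at one lab. Otherwise, report the halves separately, noting that lab and enrolment period are confounded. Low results don't establish hypothyroidism, so retest survivors two to four weeks after discharge.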